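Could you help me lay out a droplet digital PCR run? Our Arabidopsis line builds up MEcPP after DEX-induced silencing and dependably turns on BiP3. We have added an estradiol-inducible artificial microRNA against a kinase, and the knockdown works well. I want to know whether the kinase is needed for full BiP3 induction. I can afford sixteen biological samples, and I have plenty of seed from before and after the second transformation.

The natural first choice is the microRNA line under mock, DEX, estradiol and both. However, estradiol can reduce MEcPP-driven BiP3 in plants that have no estradiol switch, with silencing and MEcPP unaffected. Droplet counting would measure that drop precisely, and you would wrongly call the kinase necessary.

Since your DEX response is dependable, trade the unstressed samples for parental ones. Give all sixteen DEX, with four samples each of parent plus vehicle, parent plus estradiol, microRNA line plus vehicle and microRNA line plus estradiol. Treat them together after germination, using the mildest estradiol exposure that gives reliable knockdown.

Calculate log2(BiP3 copies/reference copies) per sample, and call the group means y1 to y4 in that order. The knockdown's effect is (y4 − y3) − (y2 − y1). Test it as the genotype × estradiol interaction and report the confidence interval. Equal drops give no support for a kinase requirement.

Check that DEX silencing is comparable, and compare the vehicle groups for leakiness. The evidence on estradiol is slim, so rely on your own y2 − y1 for its size.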